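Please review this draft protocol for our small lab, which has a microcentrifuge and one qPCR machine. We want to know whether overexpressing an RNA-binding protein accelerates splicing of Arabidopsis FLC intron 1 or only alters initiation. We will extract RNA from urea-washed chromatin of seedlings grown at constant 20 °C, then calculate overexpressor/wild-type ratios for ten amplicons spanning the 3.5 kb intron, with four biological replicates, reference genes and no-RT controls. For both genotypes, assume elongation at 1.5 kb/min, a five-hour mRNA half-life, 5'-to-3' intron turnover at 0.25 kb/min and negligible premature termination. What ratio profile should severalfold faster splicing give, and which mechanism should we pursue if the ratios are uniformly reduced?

Each amplicon's signal is the initiation rate multiplied by how long that sequence persists on chromatin. A segment x kb into the intron waits (3.5 − x)/1.5 minutes for polymerase to finish the intron, a time T for splicing, and x/0.25 minutes for degradation to reach it. Its lifetime therefore runs from T + 2.3 minutes at the 5' end to T + 14 at the 3' end. Lower initiation scales every position equally, whereas faster splicing removes a larger fraction of the lifetime at the 5' end.

The size of that gradient depends on T, which you have not specified. For illustration, a fourfold acceleration from 10 to 2.5 minutes gives ratios rising from 0.39 to 0.69, which your design should resolve. The same acceleration from 100 to 25 minutes gives 0.27 to 0.34, which could easily look uniform by qPCR. These figures also assume that excised intron stays in the pellet. If urea washes it away, the degradation term disappears and the first example becomes 0.39 falling to 0.25, while partial retention could flatten the profile altogether. Your no-RT controls and reference genes cover DNA contamination and input differences, but neither resolves this ambiguity.

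The spliced exons, which leave chromatin as mRNA, do resolve it. With negligible premature termination, essentially every initiated transcript matures, and with the same five-hour half-life in both genotypes, steady-state mRNA tracks initiation regardless of splicing speed.

Faster splicing should thus give reduced ratios that rise toward the 3' end if the excised intron is retained, but reading a flat reduction as lower initiation risks pursuing the wrong mechanism. Add one exon-junction qPCR for spliced FLC in total RNA from the same seedlings. Pursue initiation if mRNA falls by the same factor as the intron, splicing if it is unchanged, and both if it falls by less.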